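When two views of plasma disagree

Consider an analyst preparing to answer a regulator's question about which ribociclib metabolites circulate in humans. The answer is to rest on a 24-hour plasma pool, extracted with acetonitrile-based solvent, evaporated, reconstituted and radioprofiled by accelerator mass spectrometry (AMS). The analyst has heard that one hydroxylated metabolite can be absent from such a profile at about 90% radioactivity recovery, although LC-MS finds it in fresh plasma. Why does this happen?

The likeliest reason is that this unstable metabolite is lost at some unidentified stage of the lengthy preparation. Less plausibly, it persists at a level that direct LC-MS sees and AMS-guided fraction selection passes over. Good recovery is no contradiction, because it counts label, and the outstanding tenth has room for a whole metabolite. The effect is selective: the metabolite's glucuronide and the N-hydroxylated metabolite remain prominent.

Any lost material may remain in the unrecovered portion, or it may swell the N-desmethyl peak, as N-hydroxymethyl compounds can release formaldehyde.

To investigate, divide fresh plasma containing the metabolite between a single cold precipitation without evaporation and the complete procedure. Measure the metabolite and the N-desmethyl product against parent, in replicate on one LC-MS. A deficit after the complete procedure establishes loss, and a corresponding gain in product suggests conversion.

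The analyst should reserve frozen aliquots before pooling and try them first, freshly thawed, with the short preparation if it retains the metabolite. If it appears only there, the reply should state that it circulates but has not been quantified.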